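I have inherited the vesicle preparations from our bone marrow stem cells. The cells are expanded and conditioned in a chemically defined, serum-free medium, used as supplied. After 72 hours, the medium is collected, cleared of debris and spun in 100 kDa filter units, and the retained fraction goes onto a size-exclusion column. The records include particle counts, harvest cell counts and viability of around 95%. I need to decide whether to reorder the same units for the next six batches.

The cutoff makes me pause, so I should work out when it does harm. The trouble comes when serum is passed through a 100 kDa membrane to remove bovine vesicles and the filtrate is fed to cells. Most of the protein and much of the growth factor activity stay behind, and stem cells can then divide slowly despite good viability. In that situation I would clear the serum by polyethylene glycol precipitation.

Our medium, however, contains no serum, and it reaches the cells with all its supplements intact. The membrane only meets it after culture has ended, when nothing it retains can affect growth. Holding back large material is exactly what I want at that stage, since I am keeping the vesicles. There are no serum vesicles to precipitate, and adding polymer would only introduce a contaminant.

I will reorder the same units and follow the existing procedure: clear the debris, concentrate, and run the column. As usual, I will process cell-free medium alongside each batch and subtract its particle count when estimating yield.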